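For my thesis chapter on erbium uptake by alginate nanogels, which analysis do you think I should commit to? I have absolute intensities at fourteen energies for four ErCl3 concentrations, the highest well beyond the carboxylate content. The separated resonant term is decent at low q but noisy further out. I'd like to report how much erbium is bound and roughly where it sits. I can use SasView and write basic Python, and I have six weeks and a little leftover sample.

I'd commit to fitting one simple model to all fourteen energies simultaneously, with the bound amount checked by ICP. That uses your data without relying on the pure resonant term, which is the weakest part of the separation. Keep its good low-q region as a cross-check.

- In week one, check the energy calibration, obtain f′ and f″ from a measured edge scan if you have one, and remove fluorescence backgrounds. Ultrafilter some leftover sample and submit total and filtrate for ICP, with an erbium-only control for membrane losses.
- In weeks two and three, fit the lowest-energy curves in SasView to get size and polydispersity. Then write a Python model that adds polymer and erbium amplitudes before squaring, and fit it with lmfit. For each concentration, share the geometry and erbium content across energies, fixing the scattering factors.
- In week four, compare erbium that follows the polymer with erbium enriched in an outer shell. Keep the shell only if it improves the residuals consistently and survives plausible changes in scale and background. That leaves two weeks for writing.

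Report erbium per carboxylate, using an independently known alginate concentration. Charge balance suggests about one per three, so a much larger value needs chloride uptake, hydrolysis or a background error to explain it. The highest concentration needs most care, because free erbium changes the solvent contrast and adds fluorescence. ASAXS counts all erbium in excess of the surrounding solution, including loosely held ions, and your data should support a core versus surface description but not individual binding sites.

If the ratio is implausibly high with excess ErCl3, the fit may be counting accumulated salt as bound, though that is uncertain for alginate. Try intermixed erbium alginate, polymer-free ErCl3 and water, taking the ratio from the alginate phase alone. Scattering cannot fix that split uniquely, so report how it depends on your density and volume fraction bounds, and check it by ICP on washed gels.

If the joint fit is unstable by week three, fall back on ICP for the amount and compare Guinier radii from the nonresonant and cross terms for location, provided you reach low enough q. A larger cross-term radius suggests erbium lies further out. The resonant invariant is attractive when high-q data are clean, but yours would give only an approximate lower bound.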